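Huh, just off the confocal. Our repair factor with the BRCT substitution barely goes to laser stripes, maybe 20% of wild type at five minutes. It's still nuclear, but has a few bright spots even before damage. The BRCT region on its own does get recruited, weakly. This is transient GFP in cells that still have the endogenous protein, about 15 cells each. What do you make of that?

It looks like the BRCT region contributes to recruitment, but I suspect your substitution also destabilises the protein. The spots before damage could be aggregates, so you can't yet attribute the defect to lost phosphopeptide binding, or say the BRCT is required. They could also be overexpression artefacts or real foci of spontaneous damage. Weak recruitment of the isolated region suggests it needs help from elsewhere in the protein, or competes poorly with the endogenous factor.

I'd work through it in this order:

1. Plot recruitment and spot number against pre-damage nuclear GFP in your existing images. If the defect persists in dim, spot-free cells matched to wild type, it's much more convincing.
2. Bleach the spots and stain for gamma-H2AX. Immobile, unstained spots suggest aggregates, while colocalisation suggests damage sites. Blot soluble and pellet fractions too.
3. Delete just the BRCT region, including any tandem copies, keeping the linkers and nuclear localisation signal. A damaged domain can impair a protein that would work without it. Normal recruitment at matched expression would mean the BRCT is dispensable under these conditions, while poor recruitment still needs a folding check.
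4. Repeat with endogenous protein depleted and siRNA-resistant constructs, ideally expressed stably at low levels. Endogenous protein could either compete with the mutants or carry them to stripes.
5. Image from the first seconds to 30 minutes to distinguish delayed arrival from poor retention. Aim for 15 to 20 cells in each of three independent experiments, at fixed laser settings.

Put the same substitution into the isolated BRCT construct too, to see whether it abolishes that recruitment. If your residue is buried or the mutant aggregates, switch to a surface substitution in the phosphate-binding pocket, if it has one.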